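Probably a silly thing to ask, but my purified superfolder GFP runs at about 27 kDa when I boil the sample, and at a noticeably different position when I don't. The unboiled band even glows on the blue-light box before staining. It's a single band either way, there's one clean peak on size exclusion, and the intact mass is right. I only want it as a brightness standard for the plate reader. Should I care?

No, that's normal. Superfolder GFP is stable enough to stay folded in SDS unless you heat it, so it keeps glowing and migrates according to its shape and charge. Boiling unfolds it and gives the expected 27 kDa band. With one size exclusion peak and the right mass, your prep sounds fine.

For the standard, measure concentration by the chromophore's absorbance near 485 nm, which counts only mature protein. Make dilutions in a fixed buffer at pH 7.5 to 8 with 0.1% BSA to limit sticking, and keep the plate type, volume and gain constant. Freeze single-use aliquots, protected from light, and you're set.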